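An effect can be large at the outset and nearly gone when it is finally measured. Silenced DNA in budding yeast strongly resists an introduced RNA polymerase for the first few hours. With continuous exposure it leaks, possibly because the enzyme takes advantage of fleeting openings over generations, and the protection looks slight. Whenever one sample can catch up with another, the time of comparison helps to decide the result.

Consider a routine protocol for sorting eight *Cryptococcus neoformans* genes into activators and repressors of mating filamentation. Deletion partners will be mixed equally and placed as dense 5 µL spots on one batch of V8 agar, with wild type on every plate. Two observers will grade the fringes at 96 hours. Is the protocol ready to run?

Its first four days go unobserved, which allows an initial advantage to erode. Mixing is the counterpart of switching on the polymerase, and the 96-hour grade is the long exposure. The yeast case suggests only a weakened contrast, but here the order can actually flip, putting a repressor on the activator list.

Crosses that have lost a repressor can filament by about 8 hours and later display thinner fringes than wild type. The cause is unsettled and laboratories report mixed results, so add a check before starting. Spread diluted mixtures at equal cell counts over thin V8 on slides, and photograph the sparse interior at 100–200× at about 8, 18 and 44 hours. Assign direction from onset and interior filament counts, leaving it open wherever a thin late fringe is the only evidence.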